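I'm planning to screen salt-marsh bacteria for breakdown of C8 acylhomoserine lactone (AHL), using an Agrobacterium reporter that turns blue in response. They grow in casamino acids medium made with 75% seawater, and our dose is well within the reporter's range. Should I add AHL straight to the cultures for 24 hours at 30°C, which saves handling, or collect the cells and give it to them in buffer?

Reporter sensitivity is the usual worry, but your dose takes care of that. I'd look harder at scoring success by a colour's absence after a long soak in a complex liquid. If the liquid suppresses the readout itself, inactive samples pass as active.

Your medium can do just that to C6-AHL read on Chromobacterium CV026, making every isolate seem a degrader. Nobody has established why, so with another AHL and reporter it is only a suspicion. Incubating your AHL in sterile medium for the full 24 hours, then comparing it with fresh AHL, would settle it.

Unless that test gives strong colour, take your second route. Grow the isolates in their medium, pellet 0.5 mL, wash once, and resuspend in 0.5 mL of phosphate-buffered saline containing the AHL. Confirm beforehand that AHL incubated in this buffer alone still turns your reporter blue, and repeat that control in every run.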